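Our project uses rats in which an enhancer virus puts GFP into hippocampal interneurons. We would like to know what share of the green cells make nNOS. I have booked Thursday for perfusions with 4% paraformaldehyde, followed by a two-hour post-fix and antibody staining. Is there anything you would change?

I would lower the paraformaldehyde to 1%, including any perfusate, and keep the exposure brief. Even with a short post-fix, 4% can hide nNOS, probably through epitope masking, and you could miss around half the positive somata. Find the shortest fixation that preserves GFP and morphology. This advice rests on limited mouse evidence, so stain rat tissue fixed each way together. For each rat, divide double-positive somata by all GFP somata. Treat that share as a minimum, because some neurons stain only in their processes.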